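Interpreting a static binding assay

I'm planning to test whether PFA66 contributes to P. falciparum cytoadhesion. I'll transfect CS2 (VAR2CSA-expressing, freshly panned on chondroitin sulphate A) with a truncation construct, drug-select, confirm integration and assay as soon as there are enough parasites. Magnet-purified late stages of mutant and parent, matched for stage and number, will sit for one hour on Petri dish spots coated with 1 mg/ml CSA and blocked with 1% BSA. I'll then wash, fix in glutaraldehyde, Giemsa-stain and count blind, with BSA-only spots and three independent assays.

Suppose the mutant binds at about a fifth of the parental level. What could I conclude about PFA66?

Let's start with what separates our two lines. Stage and number are matched, and the BSA spots show background sticking. But the mutant has also spent weeks under selection, so we should ask whether that history could remove 80% of its binding.

One route is switching away from var2csa. If we allow roughly 15 to 30 cycles and a generous loss of 1% per cycle, about 75 to 85% of parasites would still express it. To reach a fifth, we would need roughly 5 to 10% per cycle, with no matching decline in the parent. VAR2CSA expression in CS2 is comparatively stable, and we start freshly panned and assay promptly, so ordinary drift is an unlikely explanation.

Another route is an unlucky founder. Few parasites survive transfection, and cultured lines can lose the end of chromosome 2 carrying KAHRP, and with it their knobs. That can reduce surface PfEMP1, but knobless cells generally retain substantial static binding and suffer most under flow. A founder that had already switched could give a larger loss, but those should be a small minority after panning. Repeating assays on one line would not expose either accident, whereas a second independent integrant would.

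So we could reasonably conclude that intact PFA66 is very likely needed for efficient CSA binding in CS2 under static conditions, with complementation providing the firmest confirmation. We could not yet say whether the mutant delivers less VAR2CSA to the surface or presents it badly, nor extend the result to other receptors. The residual fifth, if above the BSA background, could reflect either PFA66-independent binding or partial function of the truncated protein. Surface VAR2CSA staining and electron microscopy of the knobs would be our next steps towards the mechanism.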